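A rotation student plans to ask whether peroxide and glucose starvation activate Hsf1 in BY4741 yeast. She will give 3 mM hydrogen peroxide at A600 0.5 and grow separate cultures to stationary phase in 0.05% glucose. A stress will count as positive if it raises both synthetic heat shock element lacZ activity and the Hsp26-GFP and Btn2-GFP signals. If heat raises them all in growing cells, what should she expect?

A quick tally could report that neither stress does anything, even when each produces a response.

To see why, let L be 1 when lacZ rises above its control and G be 1 when the fusions do, with 0 otherwise. Her rule scores L × G. Heat gives 1 × 1 = 1, but fixes neither value for another stress. Peroxide can raise lacZ alone, giving 1 × 0 = 0. Stationary-phase starvation can, on thin evidence, raise mainly the fusions, giving 0 × 1 = 0. Reversing the order of the assays leaves both products at zero.

The rule is therefore useful only where both types detect the stress at the same dose, time and phase. Labs disagree on these patterns, so she must measure L and G herself. That takes three wild-type cultures per growth phase, matched mocks, two doses, early and late samples, and heat controls at A600 0.2–0.8.

Where only one type responds, she should retain a candidate without yet crediting Hsf1, and begin testing it by measuring target mRNA and mutating that promoter's heat shock elements.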